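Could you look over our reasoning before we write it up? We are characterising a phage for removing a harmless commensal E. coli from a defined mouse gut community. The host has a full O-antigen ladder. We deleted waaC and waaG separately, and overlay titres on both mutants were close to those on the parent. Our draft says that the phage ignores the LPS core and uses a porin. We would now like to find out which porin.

That draft could name a receptor the phage never uses on your parent strain. Both deletions remove O-antigen along with part of the core, potentially exposing a porin that is normally covered. You could see those titres even if infection of the parent absolutely required a core sugar. Such switching has little documentation, so treat it as a possibility to test.

The decisive strain has an altered core and intact O-antigen. Identify your isolate's core type, then delete a gene adding a side-branch sugar that is unnecessary for O-antigen attachment. In Typhimurium that gene is waaB, but your core may need a different choice. Complement the deletion, and verify by silver staining that the mutant's ladder resembles the parent's. A faint ladder could leave the porin accessible.

Also make ΔwaaL, which has a complete core without O-antigen. Calculate plating efficiency by dividing the branch mutant's titre by the parent's, and each truncation's titre by that on ΔwaaL.

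Next, assay adsorption on every strain, however well it plaques. Try 0.01 phage per cell for 20 minutes, refining this with a time course on the parent. After spinning out the cells, the fraction bound is 1 − (supernatant titre / cell-free control titre).

If the branch mutant resists and complementation restores infection, the normal route needs that sugar. If it remains sensitive, you have excluded only that sugar. Weak binding with normal plaquing on a truncation suggests that the core helps attachment to rough cells. Should ΔwaaL resist, O-antigen is required and the truncations cannot answer your question. Should it be more sensitive than the parent, O-antigen is a barrier.

Finally, preincubate phage with purified LPS. If the sugar is bound, parental and complemented LPS should block adsorption while branch-mutant LPS should fail. Then delete your candidate porins in both smooth and rough cells.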